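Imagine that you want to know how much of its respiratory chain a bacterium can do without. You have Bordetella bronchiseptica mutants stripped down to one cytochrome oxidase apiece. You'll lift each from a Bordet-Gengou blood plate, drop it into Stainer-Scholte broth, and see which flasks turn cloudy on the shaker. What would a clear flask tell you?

It would tell you less than you'd hope. The mutant with only Cta1 can fail after that transfer, possibly for want of enough live cells. Restreak it on Stainer-Scholte agar first and it grows, settling at about wild-type speed in shaken broth in air. So always start that one from Stainer-Scholte plates. If another mutant leaves its flask clear, inoculate equal numbers of viable cells from blood agar and from the solidified broth, and compare their growth before you declare that it can't use the medium.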